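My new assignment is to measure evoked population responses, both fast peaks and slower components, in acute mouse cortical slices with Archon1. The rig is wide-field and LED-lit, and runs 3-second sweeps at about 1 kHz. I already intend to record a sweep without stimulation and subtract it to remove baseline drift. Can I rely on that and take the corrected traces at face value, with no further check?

Yes, the subtraction is a workable correction, and I have good reason to use it. Archon1 recordings fade by some 4–5% in 3 seconds in at least one setup of this kind, roughly double the average burst response. Good photostability in laser-lit cells gives me no assurance about my slices. But I cannot take everything that survives subtraction at face value, because small, slow signals remain uncertain. The check costs one more sweep.

First, I will fix the field, LED power and sweep length, and record an unstimulated sweep, U1. I will write down its starting brightness, the counts lost by the end, and that loss as a percentage of the start.

Second, I will record the stimulated sweep, S, and another unstimulated one, U2, without touching the settings.

Third, I will divide each sweep by the mean of its own opening frames. My corrected response is then S − U1.

Fourth, I will calculate U2 − U1 and give it exactly the same smoothing, averaging and measurement windows. Nothing was evoked in either sweep, so whatever appears is an estimate of my correction error. This is the step that tells me which features I can use.

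It will not reveal distortion from slow indicator decay, or changes that stimulation causes in the tissue's own optical properties. Nor will a flat corrected trace show that no small, slow voltage change occurred.

Could I save exposure by fitting an exponential? That is an option, and neither method is known to be better, but it leaves the same doubt about slow components, as does high-pass filtering.

So I will collect both unstimulated sweeps. Where the remainder is much smaller than my feature, I will keep the settings and correct routinely. Where it is comparable or larger, I will put in an electrode before calling that feature voltage.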